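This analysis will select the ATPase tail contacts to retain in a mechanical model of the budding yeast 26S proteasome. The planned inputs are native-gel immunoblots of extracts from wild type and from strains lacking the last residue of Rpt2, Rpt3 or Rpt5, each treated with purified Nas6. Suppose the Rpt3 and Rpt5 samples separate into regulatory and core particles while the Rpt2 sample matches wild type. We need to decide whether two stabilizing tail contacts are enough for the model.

No contact will be dropped on the strength of a one-residue deletion. Rpt2 shortened by one residue can look fully resistant to Nas6, whereas removal of its whole three-residue HbYX motif reveals dissociation. A two-contact model would therefore omit a real contribution.

Before fitting, we will add a strain lacking all three Rpt2 residues. Extracts will be prepared in 50 mM Tris-HCl pH 7.5, 5 mM MgCl2, 10% glycerol and 1 mM ATP, treated with 0, 0.1 or 1 μM Nas6, and immunoblotted from 4% native gels. Rpn14 will be the negative control protein, and ATPγS added before Nas6 will be the protection control.

Loss of 26S will be scored against each strain's untreated lane, because Rpt3 mutants already contain free particles. The existing Rpt3 and Rpt5 alleles will stay in the analysis, since their clear defects establish that those tails contribute. We expect a visibly smaller response from the full Rpt2 deletion.

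The model will retain all three contacts, with the Rpt2 term informed by the full deletion.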